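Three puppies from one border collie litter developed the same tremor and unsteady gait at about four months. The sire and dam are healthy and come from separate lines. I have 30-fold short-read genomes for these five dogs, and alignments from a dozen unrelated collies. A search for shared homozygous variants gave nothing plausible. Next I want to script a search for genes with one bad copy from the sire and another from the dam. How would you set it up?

A quick script demanding a sire-only call and a dam-only call could produce a tidy list that lacks the responsible gene. Callers sometimes label a carrier as homozygous reference, especially in low-complexity sequence. If that or a missing genotype affects each carrier independently with probability m, the fraction of real pairs lost is 1 − (1 − m)², or nearly twice m.

First, query only the puppies. Retain every annotated gene, however unfamiliar, in which all three have the same two or more rare heterozygous coding or splice-region variants. Expect some artifacts and pairs on a single chromosome copy.

Second, add a column recording whether each variant was called in the sire, dam, both or neither.

Third, sort on that column without deleting rows. Sire-plus-dam pairs go on top, while pairs involving "neither" stay in play. Littermates are very unlikely to mutate identically, so think of an overlooked parental allele, mosaicism or a common artifact.

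Fourth, and most importantly, load all five dogs in a read viewer at each such position, regardless of genotype quality. Weigh depth, alternate reads, strand balance and neighboring indels. A parent that looks like the puppies supports inheritance, and a poorly covered parent remains undetermined. If the unrelated collies look the same, suspect an artifact.

Fifth, let inheritance eliminate a pair only when the reads justify it, such as a healthy dam clearly carrying both changes for a fully penetrant disease. One homozygote next to a repeat in a canine database may itself be an error.

Sixth, verify the remaining variants and their segregation with Sanger sequencing, and test possible splicing defects in RNA.

Support for this approach is limited and comes from human data. Tally convincing shared variants lacking parental calls, within and outside repeats, and explain each gene the strict script would remove. Deletions need another search, and alleles uncalled in the puppies will not be recovered.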